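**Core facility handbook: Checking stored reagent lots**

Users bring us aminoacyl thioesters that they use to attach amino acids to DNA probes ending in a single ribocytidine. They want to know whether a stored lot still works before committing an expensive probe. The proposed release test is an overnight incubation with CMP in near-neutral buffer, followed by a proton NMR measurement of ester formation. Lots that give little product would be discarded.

1. **Test with unprotected cytidine in place of CMP.** The probe's last residue carries a phosphodiester, whose reactivity the nucleoside approximates. CMP's monoester sharply lowers conversion, probably by making the diol less acidic, so good lots could be thrown away. Cytidine's 5′-hydroxyl needs no protection because it hardly reacts.
2. **Incubate 20 mM cytidine with 200 mM free-amine thioester.** Use 0.5–1 M MES at pH 6.5 and room temperature for at least a day. Alkaline conditions shorten the esters' lifetime.
3. **Integrate the H1′ peaks.** Add the 2′-, 3′- and bis-ester signals and divide by the total for all cytidine species, taking care to exclude the nearby H5 signals. Compare with fresh donor, since amino acids differ in yield.
4. **Include 2′-deoxycytidine.** An almost blank result supports reaction at the diol.
5. **Validate the test once against a real probe.** Results elsewhere have been inconsistent, so check whether cytidine or CMP better tracks probe charging here. Resolve the labelled probe on a cold denaturing gel near pH 5 to keep its ester intact.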